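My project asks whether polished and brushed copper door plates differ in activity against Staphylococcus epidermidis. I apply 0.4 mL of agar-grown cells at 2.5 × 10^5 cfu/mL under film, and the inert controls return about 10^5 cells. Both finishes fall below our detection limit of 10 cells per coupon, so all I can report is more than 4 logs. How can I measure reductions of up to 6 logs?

Load more cells. For about 100 survivors at a log reduction of R = 6, you need density = 100 × 10^6 / 0.4, or 2.5 × 10^8 cfu/mL. Plate most or all of the wash to count them.

Weighing cellular binding against copper release might discourage such a load. However, solid copper does not seem to act as a fixed dose: with E. coli, roughly the same fraction dies up to about 10^9 cfu/mL.

Above all, continue growing on agar and suspending in 1/500 nutrient broth. Liquid culture makes E. coli tougher and could do the same to your strain.

Density independence rests on little evidence, is not seen by every lab, and cannot be assumed for staphylococci. Use a time course to find an exposure that leaves survivors, then compare 10^6, 10^7 and 2.5 × 10^8 cfu/mL simultaneously from three independent cultures. Calculate R = log10(control count / copper count), treating blanks as lower bounds. If the confidence interval for R's slope against log density excludes a meaningful change, compare the finishes at the high load and report that modification.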